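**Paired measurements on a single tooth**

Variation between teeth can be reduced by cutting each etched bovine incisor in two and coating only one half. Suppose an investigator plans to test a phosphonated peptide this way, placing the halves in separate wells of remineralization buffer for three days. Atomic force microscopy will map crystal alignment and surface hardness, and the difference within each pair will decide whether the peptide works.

Pairing removes differences between teeth, but cannot reveal an effect that the medium hides. For reasons not yet settled, two related peptides that direct ordered repair in artificial saliva leave bovine enamel covered in disordered mineral after three days in buffer. Matching halves could therefore conceal a useful coating, whichever microscope is used. Retain the pairs, but incubate them at 37 °C for six days in commercial artificial saliva, exchanged daily. Include unmodified-peptide controls and etched-only and sound references, and base the verdict on cross-sectional order and hardness after that incubation.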